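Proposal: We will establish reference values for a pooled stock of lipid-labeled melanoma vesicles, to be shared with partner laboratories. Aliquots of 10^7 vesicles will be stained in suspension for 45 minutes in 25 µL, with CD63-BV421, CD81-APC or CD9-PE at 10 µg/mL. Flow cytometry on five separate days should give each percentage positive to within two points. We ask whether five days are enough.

Review: The precision estimate assumes that a small reaction labels everything detectable. If labeling falls short in the same way each day, replicates will agree closely on the wrong value. Here the vulnerable value is CD63, and partners staining in larger volumes could be blamed for disagreeing with it.

At this input and concentration, 25 µL can give about a quarter of the CD63 percentage obtained in 100 µL, while CD81 and CD9 hold steady. The reason is unknown, and doubling the antibody may not help. Before fixing the number of days, compare both volumes for each marker, crossing 2.5–20 µg/mL antibody with 2.5 × 10^6 to 10^7 vesicles. Estimate daily variation under a condition where extra antibody, extra volume and fewer vesicles all fail to raise the percentage.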